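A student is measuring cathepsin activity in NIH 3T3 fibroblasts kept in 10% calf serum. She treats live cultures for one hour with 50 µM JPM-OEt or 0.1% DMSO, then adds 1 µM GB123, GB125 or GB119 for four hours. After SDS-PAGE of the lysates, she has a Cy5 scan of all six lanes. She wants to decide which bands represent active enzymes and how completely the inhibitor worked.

The usual approach counts every band that survives SDS as a product of the warhead. This fails because non-quenched Cy5 probes also label serum albumin without that group, and the fluorescence persists on the gel.

Question 1. What should she expect near 66 kDa?

She should expect strong albumin bands with active GB123 and its inactive amide GB125, regardless of inhibitor. They do not by themselves imply contamination. GB119 should give a faint band, apparently because albumin leaves its quencher attached.

Question 2. Which bands count as cathepsin activity?

A band qualifies if JPM-OEt suppresses it and GB125 does not label it. The first condition tests protease activity, and the second tests the warhead. Cathepsins B and L should lie around 24–35 kDa.

Question 3. How should she calculate inhibition?

For each qualifying band, she subtracts local background and calculates 1 − (signal with inhibitor / signal with DMSO). Lane totals understate inhibition because albumin remains. No general albumin-to-cathepsin ratio is established, so she must measure its share on her scan.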